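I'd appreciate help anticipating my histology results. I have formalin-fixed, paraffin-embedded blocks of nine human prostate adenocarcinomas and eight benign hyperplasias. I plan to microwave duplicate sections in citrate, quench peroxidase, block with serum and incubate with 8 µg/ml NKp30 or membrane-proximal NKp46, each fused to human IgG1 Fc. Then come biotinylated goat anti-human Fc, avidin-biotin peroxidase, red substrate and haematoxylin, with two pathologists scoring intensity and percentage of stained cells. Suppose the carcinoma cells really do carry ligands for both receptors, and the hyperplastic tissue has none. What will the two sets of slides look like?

Each fusion protein acts like a primary antibody. The receptor portion binds its ligand, the anti-Fc antibody recognises the tag, and the avidin-biotin complex brings in peroxidase to deposit red product. Haematoxylin turns the nuclei blue.

Colour can therefore also appear wherever the tag or detection reagents bind on their own. To spoil your comparison, that binding would have to be substantial in the glandular epithelium you are scoring. Fc receptors are mainly on leukocytes and retain little binding activity after formalin and paraffin processing. The anti-human Fc will recognise the patients' own IgG, but this lies chiefly in vessels, stroma and plasma cells, in both sets of tissue, and pathologists can readily distinguish it from epithelial staining. Citrate heating can expose endogenous biotin, which may add some granular cytoplasmic colour, although prostate is much less troublesome than liver or kidney. These sources are unlikely to erase a real difference in ligand expression.

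On your supposition, and provided the ligands survive processing, the carcinoma sections should show red malignant glands and cell clusters with both NKp30 and NKp46. Staining may be membranous, cytoplasmic or both, and its intensity and extent will probably vary within and between the nine tumours. The two receptors need not give identical patterns, since they recognise different ligands. In the eight hyperplasias, the glandular epithelium should show blue nuclei with unstained or only faintly tinted cytoplasm. Both sets may have some red in vessels, connective tissue and scattered plasma cells, which should be excluded from scoring.

An adjacent section with an irrelevant human IgG1 Fc fusion at 8 µg/ml is the usual way to document that baseline and attribute the staining to the receptor. Expect clearly higher epithelial intensity and percentage scores in the carcinomas, with the hyperplasias at or near background.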